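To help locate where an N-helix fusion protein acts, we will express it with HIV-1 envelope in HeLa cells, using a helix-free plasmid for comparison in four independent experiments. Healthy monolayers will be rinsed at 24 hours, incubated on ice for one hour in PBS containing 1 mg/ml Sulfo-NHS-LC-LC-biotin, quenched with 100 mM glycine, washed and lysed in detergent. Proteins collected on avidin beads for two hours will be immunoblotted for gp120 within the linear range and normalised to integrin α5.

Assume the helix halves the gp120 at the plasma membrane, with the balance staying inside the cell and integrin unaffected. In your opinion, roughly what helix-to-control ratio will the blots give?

Let's see whether anything runs out. The reagent is about 1.5 mM, or 1.5 μmol in a millilitre, against very roughly a nanomole or less of surface amines per million cells. Hydrolysis on ice takes hours, so reagent stays in excess and labels the same fraction in both samples. Quenched reagent could swamp avidin beads, whose capacity is typically a few nanomoles or more, but we wash before lysis. Three washes leaving a few percent each reduce it to roughly 0.05 nmol. Biotinylated protein adds perhaps tens of picomoles, so an ordinary bead volume suffices, and integrin corrects for shared recovery differences.

Could we label the internal pool? The sulfonated reagent crosses intact membranes poorly, ice stops endocytosis, and glycine removes reactivity before lysis. Suppose 1% of cells leak and internal envelope is ten times the surface amount. We would get about 0.605 divided by 1.10, or 0.55. Much of that internal material is also gp160, which runs separately.

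Finally, gp120 is held noncovalently and can shed. An hour on ice should lose little, and an equal fractional loss cancels between samples. We would need substantial helix-dependent shedding during handling to move the answer, and nothing here suggests that.

We should therefore see an integrin-normalised helix-to-control ratio of about 0.5, with individual experiments perhaps falling between 0.4 and 0.6, quantifying the gp120 band separately from any gp160.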